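A separation cannot distinguish objects that happen to agree in the property it sorts by. Two bacteriophages of similar density and shape will band together in a gradient and look alike in micrographs. They can even persist together through plaque picking, for unknown reasons. The stock passes as one phage until somebody assembles its DNA and finds two genomes.

Large plasmids offer another example. On a pulsed-field gel, a circle stays in the well until a nuclease opens it, and may then run exactly where a linear plasmid already lies. One band conceals two molecules, which specific probes can distinguish. In both cases, it takes an unrelated property to establish identity.

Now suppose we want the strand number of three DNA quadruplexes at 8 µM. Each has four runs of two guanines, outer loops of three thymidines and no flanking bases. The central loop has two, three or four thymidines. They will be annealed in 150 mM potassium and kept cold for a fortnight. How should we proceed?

These are close relatives differing in shape and perhaps size, just the circumstances in which one separation can bring different species together. A native gel would be our gradient, with monomer and multimer as the two phages. The longer central loops favour fast folds, but the shortest, on limited evidence, gives a slow chair that we would wrongly call a dimer. Sequencing cannot rescue us, since monomer and dimer contain identical strands.

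The chair's anticlockwise loops suffice to hold a two-tetrad monomer behind unfolded DNA, so we count by other means. We melt and cool at 8 µM and 0.2°C per minute, watching 295 nm for the hysteresis of multimers. We look for a monomer's eight imino peaks, several beyond 12.0 ppm, and their immediate loss in D2O. And because concentrated NMR samples encourage association, we dilute DNA and potassium tenfold, separately, assigning to monomer the peaks whose share rises.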